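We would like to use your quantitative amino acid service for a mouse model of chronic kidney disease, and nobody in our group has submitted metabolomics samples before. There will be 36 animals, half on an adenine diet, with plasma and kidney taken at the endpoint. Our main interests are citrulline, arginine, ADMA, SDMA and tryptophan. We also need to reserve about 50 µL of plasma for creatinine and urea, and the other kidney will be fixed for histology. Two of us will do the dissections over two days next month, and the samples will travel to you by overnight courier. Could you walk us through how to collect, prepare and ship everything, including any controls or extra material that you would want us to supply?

Please aim to send 50 µL of EDTA plasma and 20 to 30 mg of snap-frozen kidney per mouse. Speed and consistency matter most, because mouse blood can lose much of its arginine even on ice after a clean draw, probably through arginase converting it to ornithine. Before starting, confirm volumes and a delivery date with us, and request ADMA and SDMA explicitly, since they need separate, sensitive measurement.

- Process nine mice from each group per day, alternating groups at the same time of day after about four hours without food. Use the same anesthetic throughout, with one person dissecting and the other processing at a centrifuge beside the station.
- Collect blood by cardiac puncture under terminal anesthesia. Expect 500 µL or more, though adenine-fed mice may give less. Remove the needle before dispensing gently into the tube, because hemolysis can release arginase.
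- Spin each tube immediately at 2,000 g for ten minutes at 4 °C, pacing the dissections so that none waits for a batch. Avoiding the buffy coat, aliquot our sample, your 50 µL and a backup, then freeze at once on dry ice. Check that your creatinine and urea assays accept EDTA; otherwise put that portion of blood into lithium heparin. Avoid Jaffe creatinine assays, which overestimate in mice.
- Immediately after bleeding, remove the same kidney each time, strip the capsule, blot, and freeze a transverse slice in liquid nitrogen. Keep the region consistent, since cortex and medulla differ. Freeze the remainder as backup, and keep fixative away from these instruments.
- Store everything at -80 °C in prelabeled cryotubes. Ship Monday to Wednesday with enough dry ice for three days, usually 5 to 10 kg, keeping your backups at home. Plasma also contains arginase, so keep it frozen, and we will deproteinize promptly on thawing.

Please include empty tubes of each type, a water blank taken through your syringe and EDTA tube, and about 200 µL of pooled spare plasma plus spare kidney from each group for quality control. A few pellets of each diet are useful too.

Email a sheet listing ID, group, sex, body weight, collection time, time from draw to spinning and freezing, any hemolysis and tissue weight, if you can weigh without thawing.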